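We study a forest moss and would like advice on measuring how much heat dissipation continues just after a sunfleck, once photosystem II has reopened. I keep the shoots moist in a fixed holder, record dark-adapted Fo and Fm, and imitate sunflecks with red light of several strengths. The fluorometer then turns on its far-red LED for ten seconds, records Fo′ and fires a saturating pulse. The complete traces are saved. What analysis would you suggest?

Ordinarily you would read quenching straight from the decline between Fo and Fo′, but an onboard far-red LED can boost the measuring light and erase part of that decline. Your moss would seem less protected than it is.

First, replace the shoots with a non-living fluorescent reference and switch far-red on and off at unchanged settings. Look for offsets with a non-fluorescent blank. If the reference brightens, divide everything recorded under far-red by its on/off ratio.

Next, deduct a constant photosystem I signal from every value. About 30% of Fo is a starting point for leaves but may not suit moss, so measure it or test a wide range. Open-centre quenching equals (Fo/Fo′ − 1) × Fm/Fo.

Finally, extract F′ just before each pulse and Fm′ at its peak. For each sample, regress Fm/F′ − 1 on Fm/Fm′ − 1, using only fully reopened points without red light. These pairs leave almost no time for relaxation, and the slope should equal your open value divided by Fm/Fm′ − 1.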